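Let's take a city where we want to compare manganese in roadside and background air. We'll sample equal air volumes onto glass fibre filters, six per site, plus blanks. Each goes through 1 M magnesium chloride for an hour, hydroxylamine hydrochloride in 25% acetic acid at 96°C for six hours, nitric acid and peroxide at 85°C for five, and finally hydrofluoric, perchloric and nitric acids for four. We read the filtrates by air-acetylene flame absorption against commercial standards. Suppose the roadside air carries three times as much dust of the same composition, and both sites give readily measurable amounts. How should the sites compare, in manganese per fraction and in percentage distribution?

With four extractions in sequence, any manganese that one step leaves behind or readsorbs is credited to a later fraction, and each transfer can lose a little. Could that distort our comparison? It would have to affect the two sites disproportionately, for instance if the heavier dust load exhausted a reagent. But we have only milligrams or so of dust against a large excess of extractant, and the composition is identical, so about the same proportion should dissolve or be lost at each step. Contamination from the reagents and the glass fibre, which dissolves in hydrofluoric acid, adds a roughly fixed amount. We subtract that using our blanks, and both sites give readily measurable signals.

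We should therefore find about three times as much manganese per cubic metre at the roadside in each of the exchangeable, reducible, oxidisable and residual fractions, and in their sum. Because each fraction and the total rise by the same factor, the percentage distribution should be the same at both sites, within the scatter of our six filters.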